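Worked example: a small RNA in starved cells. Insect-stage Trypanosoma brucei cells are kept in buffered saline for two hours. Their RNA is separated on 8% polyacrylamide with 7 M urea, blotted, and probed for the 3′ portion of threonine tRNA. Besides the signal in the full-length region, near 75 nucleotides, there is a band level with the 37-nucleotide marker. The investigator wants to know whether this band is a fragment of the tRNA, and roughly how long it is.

The usual approach is to read length from position, and its flaw is that very small length differences can be outweighed by other influences on mobility. On this gel, threonine tRNA from starved T. brucei that has lost its three-nucleotide CCA tail runs slightly above the intact molecule. Altered folding may be responsible, although the cause is not established. Closely spaced bands in the full-length region therefore need a direct test of their 3′ ends.

The band in question, however, lies at about 37 nucleotides, far below that region. Losing a tail shifts the tRNA only slightly and could not put it there. The ordinary reading applies.

Plot the logarithm of marker length against migration distance, and interpolate between the markers on either side of the band. Report a fragment of roughly 37 nucleotides, allowing a few nucleotides of uncertainty. Since it is about half the length of the tRNA and binds a probe for the 3′ portion, it is consistent with the 3′ half. No end test is needed for that conclusion.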